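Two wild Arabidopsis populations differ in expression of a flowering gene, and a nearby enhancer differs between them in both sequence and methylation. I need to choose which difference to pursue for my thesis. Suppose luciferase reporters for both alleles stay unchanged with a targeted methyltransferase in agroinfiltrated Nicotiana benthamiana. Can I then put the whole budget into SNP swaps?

You could be discarding methylation when the enhancer actually depends on it. In N. benthamiana leaves, a reporter unmoved by a methyltransferase can dim markedly under targeted demethylation. This is known for one methylation-activated element, so consider both your reporters' starting methylation unknown.

Test each allele with dCas9-TET1cd beside the methyltransferase, using three guides individually, one central and one at each end. Include dead TET1cd and a scrambled guide. Dimming that needs active, targeted enzyme keeps methylation in your thesis. Fund that infiltration before committing to the swaps.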